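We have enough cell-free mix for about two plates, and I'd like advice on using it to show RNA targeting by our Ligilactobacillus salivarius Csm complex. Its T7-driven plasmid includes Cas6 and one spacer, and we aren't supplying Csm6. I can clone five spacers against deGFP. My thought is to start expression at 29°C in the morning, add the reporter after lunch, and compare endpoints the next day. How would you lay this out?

Put the reporter in with the other plasmids. Without Csm6, a few hours of pre-expression can make active L. salivarius Csm look inactive. Why is unsettled, and it may not hold in your extract.

For the first plate, spread your guides along the transcript, including early sites with no anti-tag, a flank complementary to the crRNA's repeat-derived tag. Add nontargeting and template-strand guides. Each 12 µL reaction gets 1 nM Csm plasmid, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG. Read two 5 µL wells per reaction for 16 hours at 29°C, subtract a mix-only blank, and normalize to the nontargeting endpoint.

If a guide represses, use the second plate for Csm-free and catalytically dead controls before claiming cleavage. Otherwise, use it to test your best candidate and the nontargeting guide under both schedules, in triplicate with the same lot. Check raw values too, and try a shorter wait or fresh mix if the delayed control collapses. Should both schedules fail, move on to more guides and a direct RNA cleavage assay.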